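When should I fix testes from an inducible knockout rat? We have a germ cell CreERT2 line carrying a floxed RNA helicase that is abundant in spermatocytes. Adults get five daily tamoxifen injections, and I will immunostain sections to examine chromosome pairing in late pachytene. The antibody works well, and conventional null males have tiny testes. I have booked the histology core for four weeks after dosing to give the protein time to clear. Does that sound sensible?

Run a short time course before keeping that booking. Spermatocytes can lose even an abundant protein within days, without dividing. If they then die and their deficient precursors arrest, the pachytene cells present at four weeks will mostly be those that escaped deletion. You would see good staining and normal pairing, and might blame the Cre. The tiny null testes warn that your window could be brief.

1. Collect knockouts and tamoxifen-treated controls 0, 2, 4, 6 and 8 days after the last injection. If rats are scarce, keep the first three dates.

2. Stage tubules with peanut agglutinin, identify mid-to-late pachytene cells with SYCP3 and H1t, and count them per tubule cross-section. Add TUNEL to see where cells die. Spreads cannot substitute, because they give only proportions.

3. Co-stain for the helicase and score the negative fraction separately in zygotene and pachytene. A whole-testis blot would mix up protein loss with cell loss.

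4. Calculate usable yield as target cells per tubule multiplied by their negative fraction. Take the earliest day when most are negative and counts are still close to control. This choice matters most, because holding out for complete depletion can leave almost nothing to score.

5. Look for the pachytene negative fraction and counts falling together while zygotene cells stay negative. That suggests death or upstream arrest. Confirm depletion in every experimental rat too.

6. Count backward to establish when the scored cells lost the protein. If they left zygotene before dosing ended, and day 0 zygotene cells still have the helicase and normal RPA2 foci, pairing defects probably reflect failed maintenance of synapsis.

These intervals rest on limited mouse evidence, and rat prophase is longer, so use rat stage durations. Extend the series if counts hold while depletion keeps improving.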